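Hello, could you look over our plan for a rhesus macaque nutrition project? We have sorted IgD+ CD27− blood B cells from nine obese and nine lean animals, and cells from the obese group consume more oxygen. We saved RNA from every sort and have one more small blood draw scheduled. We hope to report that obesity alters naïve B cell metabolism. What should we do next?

Sequence immunoglobulin transcripts from the saved RNA before drawing more blood. Unequal admixture of memory cells could shift oxygen consumption, and restaining for IgD and CD27 cannot rule that out.

The concern comes from human CITE-seq, where software-drawn naïve gates can include a disease-dependent memory share of around three in ten. Fluorescence-sorted cells appear much purer, though no one knows why. The literature is inconsistent, so your macaques need their own check.

First, align sequences to a good rhesus germline reference, since missing alleles masquerade as mutations. Tally isotypes and mutations per sequence. Naïve cells should carry essentially germline IgM/IgD, although an occasional substitution doesn't establish memory.

Next, compare the proportion of switched or heavily mutated sequences between obese and lean animals. If it differs, include it in a sensitivity analysis of respiration.

Leave the final sort unchanged unless you detect contamination. If you do, pilot CD20, CD21 and CD24 gates in both groups and resequence. Their support is purely computational and human, they waste scarce cells, and the group imbalance may persist.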